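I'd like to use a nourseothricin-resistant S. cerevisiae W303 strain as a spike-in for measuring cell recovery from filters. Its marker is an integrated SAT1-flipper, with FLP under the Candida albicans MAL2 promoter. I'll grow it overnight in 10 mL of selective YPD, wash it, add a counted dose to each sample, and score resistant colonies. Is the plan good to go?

Your label lasts only while the enzyme that removes it stays idle. Systems that are supposedly shut off often keep a fraction of their activity, and a fraction can be plenty. E. coli deprived of an enzyme supplying its receptor sugar, for example, still leaks potassium in response to an antibacterial protein, possibly because a little receptor gets made anyway.

In your strain, glucose doesn't fully silence MAL2, and the resulting FLP probably keeps making cells sensitive. Your overnight may yield too few cells. Dropping the drug could let unmarked cells build up, making recovery look falsely low.

Replace the broth step, because this strain grows poorly in liquid nourseothricin even though selective plates support it. Patch it on YPD agar with 10 or 75 µg/mL for one to two days at 28–30 °C, and suspend the cells just before use. Plate that suspension on selective agar too, and use its resistant count as your input.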